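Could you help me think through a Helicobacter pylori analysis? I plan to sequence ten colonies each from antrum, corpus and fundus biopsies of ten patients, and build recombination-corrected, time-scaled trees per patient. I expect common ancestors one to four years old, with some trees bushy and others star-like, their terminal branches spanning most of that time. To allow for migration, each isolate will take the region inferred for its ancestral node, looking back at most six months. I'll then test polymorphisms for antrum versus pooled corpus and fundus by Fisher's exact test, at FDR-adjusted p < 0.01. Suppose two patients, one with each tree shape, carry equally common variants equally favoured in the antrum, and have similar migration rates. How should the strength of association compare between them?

What Fisher's test responds to is how well alleles match my region labels, and those labels depend on the tree. In a bushy tree, many isolates have a node within six months, so recent migrants can be returned to their source. With terminal branches of one to four years, no node falls within reach, and migrants keep the region where they were sampled.

Would a few uncorrected migrants matter? With ten antral and twenty other isolates, perfect separation gives p of roughly 3 × 10⁻⁸. Two migrants each way give roughly 3 × 10⁻⁴, which could easily fail the FDR threshold across hundreds of polymorphisms. Only if migration were very rare would this be negligible.

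What if there were no selection at all? A bushy tree could still give associations, because a local clone shares both alleles and location, and ancestral labelling reinforces that match. Fisher's test counts those relatives as independent.

So I expect a stronger association in the bushy patient, and a weaker, possibly nonsignificant one in the star-like patient, despite equal selection. I wouldn't interpret that difference biologically. I'd count reassigned isolates per patient, repeat the test with sampled regions and longer windows, and compare against neutral variants simulated on each tree.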